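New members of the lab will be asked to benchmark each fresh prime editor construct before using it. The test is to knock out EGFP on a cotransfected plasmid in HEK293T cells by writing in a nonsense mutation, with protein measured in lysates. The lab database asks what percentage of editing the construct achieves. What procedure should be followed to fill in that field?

1. Include Cas9 H840A nickase without reverse transcriptase. When targeted, it gives modestly less EGFP than a non-targeted editor, despite similar mRNA. A non-targeting control alone would miscount this as editing.

2. Cross editor and nickase with targeting and non-targeting pegRNAs in one GFP-free backbone. These four groups distinguish targeting from plasmid effects.

3. Transfect 24-well plates with 900 ng enzyme plasmid, 300 ng pegRNA plasmid and 30 ng reporter per well, so that doses match. Collect at 48 hours.

4. Record targeting background if the nickase yields less EGFP when targeted. Record a plasmid-swap effect if both nickase groups fall equally below the non-targeted editor. If neither falls, record no detectable background.

5. Sequence more than 50,000 reads per amplicon, since protein loss can exceed sequenced editing. Background and plasmids that were never expressed or edited are both possible reasons, so subtraction may not close the gap.

6. Enter 100 × (reads with the intended edit and no indels ÷ all mapped reads). File the lysate result under protein reduction.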